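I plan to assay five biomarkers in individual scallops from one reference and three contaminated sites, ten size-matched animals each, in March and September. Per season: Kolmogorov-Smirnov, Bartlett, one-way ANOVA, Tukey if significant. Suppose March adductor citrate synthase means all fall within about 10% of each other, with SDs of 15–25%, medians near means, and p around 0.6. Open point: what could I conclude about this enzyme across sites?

Let's see what ten animals per site can resolve. With an SD near 20%, each mean has a standard error of about 6%, and a difference between two means about 9%. Four means lying within 10% of each other are just what sampling noise would give, consistent with p around 0.6.

Could skew or outliers be hiding something? Kolmogorov-Smirnov is weak at this sample size, but medians near means and similar, moderate SDs give us no sign of trouble large enough to upset a balanced ANOVA.

Could we miss a real effect? A modest one, certainly. Simultaneous 95% intervals on pairwise differences would be roughly ±24%, and we would need a difference of around 30% for good power. A 10 to 20% shift could go unnoticed, whereas a halving would be obvious.

So we conclude that March adductor citrate synthase showed no detectable difference among sites and did not distinguish the contaminated sites from the reference. We skip Tukey testing as planned and report the differences with intervals. This argues against a large effect without establishing equivalence, and September and the other biomarkers need their own assessment.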